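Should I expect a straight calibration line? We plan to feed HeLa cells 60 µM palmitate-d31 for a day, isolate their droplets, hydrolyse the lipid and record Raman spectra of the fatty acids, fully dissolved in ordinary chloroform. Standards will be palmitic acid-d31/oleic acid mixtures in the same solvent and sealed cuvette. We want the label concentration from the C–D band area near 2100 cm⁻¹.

Best answer: Solvent overlap is the usual fear, but undeuterated chloroform has no strong band there.

A subtler issue is that simple mixtures are representing material from cells. That goes wrong when the signal depends on molecular packing, and sample and standard pack differently. Intact palmitate-loaded droplets, for instance, can give a narrow, ordered band that dried mixtures of these acids fail to reproduce, probably because the acids mix incompletely. Reading order in those droplets calls for phospholipid references.

Your droplets, however, will no longer exist when you measure. Samples and standards will both be free acids surrounded by chloroform, with no ordered phase or solid patches to set them apart. So yes, expect area to rise in proportion to label concentration. Make dilute standards that bracket your samples, hold the acquisition settings constant, subtract a solvent blank, and read your concentrations from the line.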